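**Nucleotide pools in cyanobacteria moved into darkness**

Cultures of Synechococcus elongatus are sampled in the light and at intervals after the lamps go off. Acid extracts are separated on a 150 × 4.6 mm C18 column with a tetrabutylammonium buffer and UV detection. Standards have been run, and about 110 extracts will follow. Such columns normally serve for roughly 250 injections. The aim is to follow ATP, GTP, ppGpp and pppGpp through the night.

Build EDTA washes into the series. The ppGpp peak can split into a sharp part and an overlapping flat part within 30–50 injections, and integrating only the sharp part gives low values. Divalent metals probably collect on the column and bind the phosphates. Water and solvent remove them poorly.

Wash about every 20–25 injections:

1. Check that the packing tolerates pH 8.
2. Pump 20 mL of 5% acetonitrile.
3. Pump 20–30 mL of 50 mM EDTA, pH 8.0.
4. Follow promptly with 30 mL of 5% acetonitrile, since strong solvent precipitates EDTA.
5. Run the normal organic wash, then reload the ion-pair reagent until retention is steady.

The evidence is limited and comes mainly from E. coli extracts, so treat the interval and volumes as starting points. Log a ppGpp standard's area, width and symmetry on the new column and every tenth injection, however good ATP and GTP look. Wash sooner if it deforms, and suspect column damage if EDTA fails to restore it.

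Next, spike extracts at the levels you expect. Even a clean column may miss basal ppGpp and pppGpp, or show induced ppGpp on a raised baseline. In that case, keep C18 for ATP and GTP and add a strong anion-exchange run (5 µm, 150 × 4.6 mm). Elute isocratically with 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile, at 1.5 mL/min, and read at 252 nm. Retention shortens with use, so confirm peaks by spiking every 10–20 runs. Basal ppGpp takes about five OD600 units of E. coli, so check what your organism needs.

Filter cells rapidly into cold acetic acid, because centrifugation depletes ATP. Spike frozen samples before extraction, and divide each nucleotide's result by its own recovery: (spiked area − unspiked area) / pure standard area.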